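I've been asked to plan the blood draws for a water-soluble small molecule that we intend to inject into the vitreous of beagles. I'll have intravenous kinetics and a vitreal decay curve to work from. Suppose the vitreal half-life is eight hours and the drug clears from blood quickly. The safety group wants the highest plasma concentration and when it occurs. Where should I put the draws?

A drug can appear in plasma soon after an eye injection and still peak much later. THR-687 does this in rabbits and minipigs, cresting at roughly 12–24 hours when direct vitreous-to-blood transfer predicts two. If mine behaves similarly, a morning of draws would miss the maximum. Timing differs between labs and drugs, though, so I need to check it in our dogs.

My vitreal rate is k1 = ln(2)/8, about 0.087 per hour. I'll first simulate k1·A entering blood directly, where the vitreal amount A starts at the dose and follows dA/dt = −k1·A. Then I'll interpose an initially empty transit compartment, dB/dt = k1·A − k2·B, and send k2·B into blood. Values of k2 within threefold of k1 give me one scenario to cover.

I'll request a one-dose pilot with draws at 0.5, 1, 2, 4, 8, 12, 16, 20, 24, 36 and 48 hours. If the first is highest, I'll sample earlier before choosing. If the direct curve matches the rise, peak and tail, I'll schedule from it. If the peak is clearly later, I'll fit k2, recheck the shape and cluster the draws around the measured maximum.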